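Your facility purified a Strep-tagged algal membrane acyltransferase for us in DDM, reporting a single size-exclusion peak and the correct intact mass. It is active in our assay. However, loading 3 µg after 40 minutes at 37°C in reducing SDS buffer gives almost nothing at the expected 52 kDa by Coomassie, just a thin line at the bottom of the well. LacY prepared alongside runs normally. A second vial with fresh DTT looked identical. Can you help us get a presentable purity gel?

Yes. The line in the well is most likely your enzyme, aggregating when SDS displaces the DDM. Some membrane proteins do this even at 37°C, and LacY running normally only shows that LacY tolerates the treatment. The activity, mass and size-exclusion results all suggest the stock is sound.

We would start by skipping the incubation and comparing these conditions on one 4 to 12% gel, with 3 µg per lane:

1. Mix the protein with cold reducing LDS sample buffer and load immediately. This is our best bet, as it gives aggregates little time to form, and LDS stays soluble on ice.
2. Use your usual buffer at room temperature for only a minute or two, to see whether a shorter exposure is enough.
3. Add only glycerol to 10% and tracking dye to the DDM stock, so that it first meets SDS in the running buffer.
4. Try sample buffer containing 6 to 8 M fresh urea, unheated. This helps some membrane proteins but worsens others.
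5. Repeat the 40 minutes at 37°C as your reference.

Run at about 100 V with cool buffer, and stain with the wells attached. A band that appears as the well line fades confirms aggregation during preparation. Look from about 35 to 55 kDa, since incompletely unfolded membrane proteins often run fast.

If every lane stays faint with little in the wells, check the concentration by A280 or BCA before and after a 10 minute spin at 20,000 × g. A low starting value means underloading, while a drop means precipitation in storage. If both are fine, try silver or SYPRO Ruby in case it binds Coomassie poorly.

Should it stick in the well under every condition, switch to blue native PAGE in DDM, where bound detergent and dye will raise its apparent mass. That gel, alongside the size-exclusion trace and intact mass, is good evidence of purity. Whichever you present, show the whole lane, including the well.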